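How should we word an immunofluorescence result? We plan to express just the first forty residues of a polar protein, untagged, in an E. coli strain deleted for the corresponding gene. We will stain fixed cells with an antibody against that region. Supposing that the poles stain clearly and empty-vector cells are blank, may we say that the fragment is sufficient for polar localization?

Yes. Such claims run into trouble when a fusion partner helps a fragment localize. For instance, the peptide TlsN forms polar foci in liquid-grown E. coli when joined to mCherry, but almost none when joined to monomeric superfolder GFP. Your fragment has nothing joined to it, so there is no tag contribution to investigate. The deletion excludes recruitment by the full-length protein, and the blank control supports the antibody's specificity. Count the cells with polar staining and report the fragment as sufficient under your expression and growth conditions.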